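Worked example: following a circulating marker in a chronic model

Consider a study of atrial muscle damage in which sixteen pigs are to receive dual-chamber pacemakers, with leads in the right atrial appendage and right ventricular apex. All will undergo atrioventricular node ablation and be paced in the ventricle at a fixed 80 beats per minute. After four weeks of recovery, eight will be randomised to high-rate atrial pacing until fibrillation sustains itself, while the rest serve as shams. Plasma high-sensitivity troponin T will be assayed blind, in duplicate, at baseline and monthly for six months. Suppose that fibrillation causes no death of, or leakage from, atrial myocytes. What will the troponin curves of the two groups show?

Let's start with what the assay sees, which is cardiac troponin T in plasma, set by release from any chamber and by clearance. We've removed atrial release due to fibrillation by assumption. The ventricles hold far more muscle, so even slight ventricular injury could produce a signal. The question is whether they would be injured more in one group.

Ordinarily they could be, because fibrillation drives a fast, irregular ventricular rhythm. Here, though, we've ablated the atrioventricular node and fixed every ventricle at 80 beats per minute, so that route is closed. Apical pacing causes dyssynchrony and might release a little troponin, but both groups get the same dose of it. Fibrillation also abolishes atrial contraction, yet our shams, with heart block and fixed ventricular pacing, have already lost coordinated atrial filling. The remaining haemodynamic difference would have to injure ventricular muscle or appreciably reduce renal clearance to separate the curves, and that is unlikely at this controlled rate.

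What about the procedures themselves? Ablation and lead placement certainly release troponin, but that clears over days to about two weeks. We randomise after four weeks, and both groups have had the same operation. A baseline drawn soon after surgery would be high in both and then fall, whereas one drawn at randomisation should already have settled.

So we expect two low, essentially flat, overlapping curves over the six months, near the assay's lower range, with ordinary scatter between animals. Any small offset or drift from chronic pacing should be shared, with no sustained rise specific to fibrillation. The assay can't identify the chamber of origin, but this design matches the ventricular contribution well enough that it shouldn't create a false appearance of atrial damage.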